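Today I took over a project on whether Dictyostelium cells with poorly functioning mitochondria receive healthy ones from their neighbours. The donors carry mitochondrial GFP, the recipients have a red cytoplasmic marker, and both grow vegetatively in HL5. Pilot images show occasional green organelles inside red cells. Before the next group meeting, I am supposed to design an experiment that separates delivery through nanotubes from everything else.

Everything depends on having a condition that really lacks tubes, and for this organism that means 50 µM cytochalasin D. Latrunculin is the familiar option, but 10 µM latrunculin B drives tube numbers up roughly 25-fold, and those tubes can hold mitochondria. I could end up subtracting more than my whole signal. Tubes also arise in 5 µM latrunculin A. Microtubules may provide the scaffold, so I cannot trust round cells or lost F-actin as proof.

1. I will prepare four mixed cultures containing vehicle, 50 µM cytochalasin D, 10 µM latrunculin B or both drugs. Untreated cells seldom have tubes, so latrunculin tests my detection and the combination tests the block.
2. With stocks of 20 mM cytochalasin D and 10 mM latrunculin B, I will bring every culture to 0.35% DMSO.
3. I will allow 20–60 minutes at 22 °C and skip any washout, which would largely undo the latrunculin response within half an hour.
4. Because fixative damages tubes, I will record living cells in z-steps of 0.2–0.5 µm. I want at least ten fields per condition in three independent runs, aiming for about 1,000 cells per condition.
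5. I will score thin connections lying at least partly off the substrate. Actin labels turn patchy in latrunculin, so I will use brightfield or a freshly applied membrane dye.
6. I will calculate 100 × tubes / total cells and 100 × connected cells / total cells. A zero among N independent cells means a 95% ceiling of about 300/N per 100 cells.
7. If latrunculin alone yields many tubes and both cytochalasin cultures yield essentially none, I will subtract the percentage of GFP-containing recipients in cytochalasin D from that in vehicle. Otherwise, I will revisit imaging, dose or timing.

The evidence is sparse and covers only vegetative cells in HL5, so a new medium means checking again. It also concerns tube loss, with reduced delivery still unproven. Since cytochalasin can impair engulfment and motility, my slide will say "cytochalasin-sensitive transfer", and I will use time-lapse imaging to look for mitochondria making the crossing.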